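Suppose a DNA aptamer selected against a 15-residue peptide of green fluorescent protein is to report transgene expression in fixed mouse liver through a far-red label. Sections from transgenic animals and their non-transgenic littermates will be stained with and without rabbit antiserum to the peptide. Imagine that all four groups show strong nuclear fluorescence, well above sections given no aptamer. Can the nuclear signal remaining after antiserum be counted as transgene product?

Fluorescence in such a section comes from aptamer on its target, aptamer held elsewhere, and the tissue's own background. Assume that these contributions add, and subtract the reading from sections given no aptamer.

First, write the remaining signal as S = T + N, where T is binding to the intended protein and N is binding to anything else.

Second, let f be the fraction of target binding that survives antiserum. Assuming that serum leaves other binding alone, the treated section gives B = fT + N.

Third, notice that reading B as off-target signal requires fT to be zero. One ordinarily secures this by supposing that f is zero, and that supposition can fail. Polyclonal antibodies can leave an aptamer's site uncovered on only about 15 residues. This happens with a PTEN peptide and rabbit antiserum, and is the likely reason for persistent staining in fixed mouse cerebellum. Where tissue contains the target, B therefore cannot separate the two terms. One would retain the aptamer, test its binding to antibody-captured peptide, and examine the stain by competition, pull-down and preferably knockout tissue.

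Fourth, apply the equation to the littermates. They carry no transgene, and mice make no green fluorescent protein of their own, so T = 0. Then B = f × 0 + N = N, whatever the value of f. These animals already supply what a knockout would.

Fifth, consider what a bead assay could add. It might show that the aptamer binds peptide alongside antibody, but that concerns f, which has dropped out. It could not turn staining in target-free liver into target recognition.

Finally, transgenic liver should contain the same off-target sites, so its nuclear fluorescence cannot simply be assigned to T.

Conclude that the surviving nuclear stain in the littermates is off-target, and reject this staining as a readout of transgene expression.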